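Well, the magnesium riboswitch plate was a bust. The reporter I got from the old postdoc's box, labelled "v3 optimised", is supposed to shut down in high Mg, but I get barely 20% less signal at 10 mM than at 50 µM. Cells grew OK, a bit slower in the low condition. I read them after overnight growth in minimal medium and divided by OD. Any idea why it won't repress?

The overnight readout is my first suspect. Stable reporter accumulates, and the low Mg culture may run out of magnesium and translate poorly, flattening the difference. Pregrow in 10 mM, wash twice without Mg, and dilute into 10 µM, 50 µM and 10 mM. Follow the signal through exponential growth, subtracting a reporterless control and comparing at matched OD.

Send the plasmid for sequencing now too, because "optimised" could mean brighter at the expense of switching. Check the promoter and entire leader against the native sequence.

Include a leaderless reporter with the same promoter to reveal general Mg effects. If repression appears only in growing cells, it was the assay. If both constructs behave alike throughout, rebuild with the native leader on a low copy plasmid.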